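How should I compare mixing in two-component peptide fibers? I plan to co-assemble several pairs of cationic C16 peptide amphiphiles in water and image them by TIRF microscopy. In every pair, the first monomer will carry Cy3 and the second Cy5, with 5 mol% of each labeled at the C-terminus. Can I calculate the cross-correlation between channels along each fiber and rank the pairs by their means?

**Best answer:** Not from one labeling arrangement. In these fibers, swapping Cy3 and Cy5 changes both the mean correlation and its distribution, even with 5 mol% label far from the β-sheet segment. You can't assume that bias cancels between pairs, and imaging more fibers leaves it intact.

Before trusting an image ranking, make every pair both ways, in several independent preparations handled side by side. Assignment matters if preparation means differ clearly more between assignments than among repeats.

The default is to rank unlabeled monomers, mixed before assembly. Measure circular dichroism near 220 nm on fully assembled samples across compositions at 40 µM total. Clear deviation from the composition-weighted sum of the pure signals suggests mixing. Then dilute 4 mM equimolar and pure fibers 100-fold into D2O, confirm that fibers persist, and follow each monomer's fully deuterated fraction by mass spectrometry from minutes to days (their masses must be distinguishable). Kinetics that converge relative to the pure fibers suggest mixing.

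Report that order as a qualitative inference, and use TIRF to see shared fibers, separate fibers or large blocks.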